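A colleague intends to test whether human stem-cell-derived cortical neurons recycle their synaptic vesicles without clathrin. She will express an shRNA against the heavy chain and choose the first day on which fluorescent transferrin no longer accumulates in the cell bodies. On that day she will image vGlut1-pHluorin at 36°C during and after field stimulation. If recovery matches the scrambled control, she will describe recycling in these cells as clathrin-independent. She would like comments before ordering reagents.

The stopping rule is the weak point. Loss of transferrin uptake shows that receptor-mediated endocytosis is inhibited, but not that clathrin is low enough to test retrieval. In mouse hippocampal cultures at room temperature, about 75% somatic loss largely removes uptake and spares retrieval, while about 90% loss strongly inhibits both. Deep depletion also inhibits retrieval in those cultures when warm. Whether partial loss is tolerated at 36°C, or human neurons behave alike, is an open question. Laboratories also reach conflicting results, possibly for reasons unrelated to depth, so she must check her own cells.

1. Most importantly, continue the knockdown to about 90% loss, sampling daily and including a point near 75%. She will have to find the timing for her shRNA, and strengthen it if it levels off early.
2. At every stage, measure clathrin, transferrin uptake and retrieval, running both assays at 36°C. Stain boutons as well as cell bodies, since terminals may lose the protein later.
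3. Plot both processes against residual clathrin. Divide each pHluorin trace by its peak, because deep depletion can shrink responses to long trains.
4. If retrieval is blocked, express shRNA-resistant wild-type heavy chain and look for recovery of both clathrin and retrieval. Confirm that AP2 and dynamin staining is not reduced, and that external acid quenches the lingering fluorescence, which places the reporter on the surface.

These controls neither locate the failing step nor rule out side effects of days without clathrin. A claim of direct involvement needs acute inactivation as well.

The curves should then decide. If both processes fail together, she can use transferrin as her guide. If retrieval holds at her deepest knockdown, she should report tolerance of that measured loss and nothing more. If it fails only near 90% and is rescued, she should treat it as clathrin-dependent and do her experiments there.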